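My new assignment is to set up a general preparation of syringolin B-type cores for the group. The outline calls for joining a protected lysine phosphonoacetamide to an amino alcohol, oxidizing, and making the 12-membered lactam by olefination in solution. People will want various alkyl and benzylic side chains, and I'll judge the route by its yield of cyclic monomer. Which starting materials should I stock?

My biggest choice is what sits on the lysine ε-nitrogen. Following the outline with Cbz on the α-amine would give closures of 20–60%. Adding ε-2,4-dimethoxybenzyl (Dmb) makes that roughly 80–90%. I'll stay with Cbz, since Boc costs about half the yield, though Fmoc would nearly match it.

My written procedure must name the nitrogen explicitly. Someone could assume either amide will serve, but Dmb on the one nearest the aldehyde prevents closure in one phenylalaninol-derived case, however widely that extends.

Alkylating before phosphonoacetylation settles the position. For that I need methanol, NaBH₃CN, 1.2–1.3 equivalents of 2,4-dimethoxybenzaldehyde and 1.1 of acetic acid, with a night at 40 °C. For closure, I'll add crude aldehyde over 2 hours to Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, reaching about 5 mM, and stir overnight at room temperature. Removing both protecting groups takes 4 hours in 9:1 TFA/thioanisole at 50 °C.

I'll stock ordinary amino alcohols and make α-Cbz-ε-Dmb-lysine in bulk.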